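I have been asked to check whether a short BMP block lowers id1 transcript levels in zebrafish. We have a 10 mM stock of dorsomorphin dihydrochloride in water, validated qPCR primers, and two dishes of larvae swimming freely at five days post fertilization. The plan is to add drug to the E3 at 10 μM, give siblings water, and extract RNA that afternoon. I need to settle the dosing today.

Is there anything between the bath and the animal? That matters in early embryos, where this salt at 10 μM is reported to dorsalize much less if the chorions stay on, probably because less drug gets in. With blastulae, I would remove the chorions first. These larvae are swimming freely, though, so they have already hatched and the concern does not apply. I will go ahead as planned, adding 5 μL of stock per 5 mL of E3 and giving the siblings the same volume of water.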